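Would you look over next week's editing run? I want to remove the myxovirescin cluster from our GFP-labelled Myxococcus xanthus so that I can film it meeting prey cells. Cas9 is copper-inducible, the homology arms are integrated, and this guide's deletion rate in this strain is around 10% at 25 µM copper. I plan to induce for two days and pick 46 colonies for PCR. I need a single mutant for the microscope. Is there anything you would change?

Your plan is fine. I would change the induction if the guide produced no deletions at low copper, because about 4 hours at 200 µM gets mutants out of some guides that otherwise look useless. Yours already runs at 10%, so 46 colonies should contain four or five, with less than a 1% chance of none. There is no reason to risk an uncertain loss of viability. Induce at 25 µM for two days, plate without copper, and take one purified, PCR-confirmed clone to the microscope.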